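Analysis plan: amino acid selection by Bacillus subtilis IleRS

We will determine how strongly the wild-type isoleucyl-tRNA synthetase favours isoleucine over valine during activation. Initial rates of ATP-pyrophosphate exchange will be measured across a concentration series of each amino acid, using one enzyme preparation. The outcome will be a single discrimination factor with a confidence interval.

A quick ratio of rates at saturating amino acid would understate discrimination by missing the difference in Km. We will therefore fit each series to the Michaelis-Menten equation.

The reference needs no special treatment. That concern arises when valine transfer is measured in an editing-site aspartate-to-alanine mutant, which can itself be slower with isoleucine. Our assay uses only wild type and involves no transfer to tRNA. We will report kcat/Km for isoleucine divided by kcat/Km for valine, propagating the errors of both fits.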